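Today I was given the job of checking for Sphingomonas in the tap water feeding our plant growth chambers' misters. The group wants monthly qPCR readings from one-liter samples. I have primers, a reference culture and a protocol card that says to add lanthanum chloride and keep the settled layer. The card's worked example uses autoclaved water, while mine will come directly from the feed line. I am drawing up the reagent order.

Fresh tap water can leave lanthanum unable to concentrate bacteria, even when the same recipe succeeds after autoclaving. So sodium bicarbonate goes on my order. I will dissolve 1.68 g per liter (20 mM), then bring lanthanum chloride to 0.2 mM. I won't bother tuning pH between 7 and 9, because that does not rescue capture.

The benefit varies by species, and I don't know it for Sphingomonas. I will spike feed water, with and without bicarbonate, and assay both layers. If the bottom tenth holds only a tenth of the copies, I have concentrated nothing.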